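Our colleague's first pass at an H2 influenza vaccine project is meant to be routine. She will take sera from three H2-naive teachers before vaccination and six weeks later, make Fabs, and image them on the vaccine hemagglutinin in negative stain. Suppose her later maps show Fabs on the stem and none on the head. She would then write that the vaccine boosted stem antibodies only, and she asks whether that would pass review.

Mapping on the vaccine protein alone is customary, but it cannot support the word "only." After H2 vaccination, human Fabs can newly bind a site on H1 hemagglutinin while the same site appears empty on H2. The basis is narrow, a single donor at a single epitope, but it is enough to make absence on H2 an unsafe argument. Her stem detections would stand.

She should run both bleeds against H2 and, separately, an H1 representing the teachers' past exposure. Reasonable starting conditions are 500 μg of papain-digested IgG with 10 μg of protein for 16–20 hours at room temperature. Size exclusion, staining and classification then proceed as usual, with the two dates compared within each antigen.

If a head site emerges only on H1, she should measure the paired sera by quantitative competition on H1 before claiming a boost. She should expand the experiment from six complexes to twelve and change the sentence to "Stem-directed Fabs were detected on H2, while head-directed Fabs were undetected on that antigen."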